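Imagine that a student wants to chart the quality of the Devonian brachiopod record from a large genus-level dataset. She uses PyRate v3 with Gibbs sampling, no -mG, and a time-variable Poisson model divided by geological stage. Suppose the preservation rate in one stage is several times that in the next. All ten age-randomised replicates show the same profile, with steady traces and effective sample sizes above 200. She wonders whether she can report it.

Question 1. When should very different preservation rates raise doubts about convergence?

Answer. They deserve attention when separate runs disagree about the same stage, or when one chain abruptly changes level. Such late changes occur in PyRate v3 when Gibbs sampling is combined with -mG on some large brachiopod and bivalve genus datasets. Chains that give different answers from identical fossil ages have not converged.

Question 2. Is her contrast of that kind?

Answer. No. Her rates differ from one stage to another, and the time-variable Poisson model is designed to give every stage its own rate. Rock exposure and collecting effort vary through the record, so large contrasts are unsurprising. For any given stage, her replicates agree, and she is not using -mG.

Question 3. What should she do next?

Answer. She needs no extra runs or change of model. She should remove the 10% burn-in, pool the ten replicates, and report each stage's rate with its credible interval, describing it as a rate shared by all genera in that stage.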